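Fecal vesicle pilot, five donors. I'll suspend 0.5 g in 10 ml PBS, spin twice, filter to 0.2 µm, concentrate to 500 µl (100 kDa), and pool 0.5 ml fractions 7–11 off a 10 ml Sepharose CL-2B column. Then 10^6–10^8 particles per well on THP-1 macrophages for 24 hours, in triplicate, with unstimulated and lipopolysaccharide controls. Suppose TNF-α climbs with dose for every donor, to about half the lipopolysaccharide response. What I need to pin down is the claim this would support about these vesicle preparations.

The obvious reading is that these preparations stimulate macrophages. Could the pool be mostly free fecal protein retained by the 100 kDa filter? That would require protein to elute alongside vesicles. Fractions 7–11 span 3.0–5.5 ml, at and just after this column's void volume of roughly 3 ml. CL-2B has pores large enough to admit even very large soluble proteins, so most emerge later, and a 5% load preserves that separation. Some carryover is expected, but it should be a small share of the soluble protein.

The reading holds: vesicle-enriched fecal preparations from all five donors induce dose-dependent TNF-α production in THP-1 macrophages, reaching about half the lipopolysaccharide control response.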